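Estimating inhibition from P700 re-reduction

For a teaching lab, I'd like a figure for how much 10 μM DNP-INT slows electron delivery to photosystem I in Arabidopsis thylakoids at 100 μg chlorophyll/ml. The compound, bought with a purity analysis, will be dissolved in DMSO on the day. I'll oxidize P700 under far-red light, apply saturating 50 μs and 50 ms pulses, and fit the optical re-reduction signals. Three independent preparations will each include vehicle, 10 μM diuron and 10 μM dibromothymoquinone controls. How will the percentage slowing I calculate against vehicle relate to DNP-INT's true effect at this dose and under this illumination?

Let's follow a thylakoid through the measurement. Under far-red light, photosystem I drains the chain, leaving P700, plastocyanin and the plastoquinone pool largely oxidized. The 50 μs flash turns photosystem II over about once, while the 50 ms pulse supplies much more plastoquinol. In both cases those electrons must cross cytochrome b6f, where DNP-INT competes with plastoquinol, before we see them reduce P700. We are therefore watching the step we want, with little stored downstream to mask it.

Now we follow the inhibitor. It leaves the DMSO and partitions into the membranes, so could there be too little to go round? We have about 110 μM chlorophyll and very roughly 0.1 μM b6f, giving around a hundredfold excess of inhibitor. Dilution into lipid and competition with plastoquinol may still leave inhibition incomplete, and its strength may differ in continuous bright light. Those effects belong to its true action under your chosen conditions, however, so they don't bias your figure.

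What happens while the thylakoids wait? They slowly lose activity, which could mimic inhibition if the treated samples sat warm for much longer than the vehicle. With stock kept dark on ice and each aliquot given the same few minutes of incubation, that should be small. Diuron shows us the trace without photosystem II input, and dibromothymoquinone shows a strong b6f block, so we can distinguish weak inhibition from an unresponsive assay.

We should expect your percentage to approximate the true effect at this dose, chlorophyll concentration and illumination, even if it is much smaller than that of dibromothymoquinone. Calculate it as 100 × (1 − k with DNP-INT / k with vehicle), where k is the fitted re-reduction rate constant. Report the two pulse lengths separately, because they deliver different amounts of plastoquinol and need not give the same percentage.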